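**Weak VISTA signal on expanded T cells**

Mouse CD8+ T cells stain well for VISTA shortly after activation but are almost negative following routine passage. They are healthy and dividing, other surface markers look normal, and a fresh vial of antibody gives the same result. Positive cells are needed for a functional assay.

Check the seeding density before blaming activation. These cells lose surface VISTA within a day when diluted below about 3 × 10⁶/mL, and ordinary splits are three- to sixfold thinner than that. Dense cultures stay positive for at least three days. Start again, resuspending after every wash or split in at most 1 mL per three million live cells, preferably in 96-well plates. Feed at constant volume and stay dense through the assay. The cutoff has only one laboratory behind it, so confirm it by staining dense and dilute wells after 24 hours.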